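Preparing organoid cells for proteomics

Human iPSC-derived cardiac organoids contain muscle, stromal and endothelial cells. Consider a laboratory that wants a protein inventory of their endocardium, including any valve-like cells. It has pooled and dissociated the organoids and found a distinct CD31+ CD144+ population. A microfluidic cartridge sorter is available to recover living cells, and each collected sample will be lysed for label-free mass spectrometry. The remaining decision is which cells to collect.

Divide the live, single CD144+ cells by leptin receptor (LEPR) and claudin-5 (CLDN5), and collect those that are LEPR+ CLDN5−. LEPR is enriched in both chamber and valve endocardium, whereas CLDN5 identifies vascular endothelium. Recover CLDN5+ cells for comparison, from a separate aliquot if the cartridge has one collection outlet.

CD31 and CD144 occur on both subtypes, and a lysate averages their proteins just as it averages their transcripts. Vascular proteins would therefore enter the endocardial inventory. Selection on NPR3 introduces another error, since it retains chamber cells and loses valve cells.

Both added antibodies must recognize extracellular epitopes. Demonstrate CLDN5 staining on unfixed vascular cells, because an antibody to its cytoplasmic tail leaves every living cell negative. Position the gates with fluorescence-minus-one controls, and reserve cells for qPCR of independent markers, such as endocardial ADGRG6 and vascular PDGFB.

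Experience with this sort is limited to one line and protocol, so organoids require a pilot. The product is fetal-like and endocardial-enriched, with valve and chamber cells still unseparated.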